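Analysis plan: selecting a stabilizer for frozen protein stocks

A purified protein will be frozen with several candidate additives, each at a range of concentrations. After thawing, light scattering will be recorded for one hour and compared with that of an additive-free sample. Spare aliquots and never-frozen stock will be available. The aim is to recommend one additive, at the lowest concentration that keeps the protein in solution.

Recording begins after the freezing damage has occurred. A flat trace may therefore mean only that existing aggregates have stopped growing, even with nearly all the protein insoluble. Recovery will be considered unknown until measured.

The primary outcome will be the precipitated fraction, 1 − A/A₀, where A is protein absorbance after centrifugation and A₀ is that of never-frozen stock. Spin conditions will be fixed, since a benchtop centrifuge may remove less than an ultracentrifuge. Additives will be ranked by the dose at which loss reaches zero, even if scattering orders them differently.

Series will start well below 1 mM, because low doses help some proteins. Sugars, polyols and cyclodextrin will extend to tens or hundreds of millimolar, since protection can require many times the trace-flattening dose. Polysorbate 80 will be tested around 0.2–0.8 mM.

Scattering rates will serve only to screen aggregate growth. Stationary radii near a micron will be reported as preformed aggregates. Before recommending a condition, we will check the soluble protein by sedimentation velocity and assay its activity separately.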